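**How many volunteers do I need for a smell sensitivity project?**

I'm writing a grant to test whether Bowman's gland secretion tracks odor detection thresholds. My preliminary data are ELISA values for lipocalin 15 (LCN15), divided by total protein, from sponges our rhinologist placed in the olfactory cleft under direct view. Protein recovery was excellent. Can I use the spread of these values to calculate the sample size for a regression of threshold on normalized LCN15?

**Best answer**

Ordinarily you would put the pilot variance into a power calculation, but yours may largely describe how much respiratory mucus each sponge absorbed. Olfactory tissue is patchy and recessed, and neither direct vision nor good recovery proves you sampled it.

Repeat the pilot with head-down lavage, which should give around ten times more LCN15 per unit protein. With the volunteer kneeling face down, forehead on the floor, put 1 mL of saline at 37°C into one nostril. After one minute, have them stand and catch the runoff. Snap-freeze it in liquid nitrogen and keep it at −80°C. Your division by total protein removes the saline dilution.

Support for this method is still limited, so verify it. Leave a sponge in the nostril for ten minutes to obtain respiratory mucus, then divide the lavage's LCN15-to-protein ratio by that sample's ratio. Look for enrichment of several tens, and check posture if it is low.

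Then calculate your sample size from the lavage variance, including age as a covariate because normalized LCN15 tends to be lower in older people.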